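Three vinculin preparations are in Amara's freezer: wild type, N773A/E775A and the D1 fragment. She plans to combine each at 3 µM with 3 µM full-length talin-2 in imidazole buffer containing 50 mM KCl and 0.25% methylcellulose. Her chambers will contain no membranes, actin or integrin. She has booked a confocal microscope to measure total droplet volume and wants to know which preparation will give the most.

**1. Which preparation will work best?**

Expect essentially no droplets from any. Wild type keeps both head–tail contacts, N773A/E775A keeps one, and D1 probably cannot bridge the talin dimers it binds.

**2. Which protein is she missing?**

She needs full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q. The three tail changes break the remaining contact, letting vinculin link autoinhibited talin-2 into a network in her buffer. These five suffice, though fewer might work.

**3. How can she confirm that any droplets depend on talin binding?**

Adding A50I to the fivefold mutant blocks that binding and should abolish them.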